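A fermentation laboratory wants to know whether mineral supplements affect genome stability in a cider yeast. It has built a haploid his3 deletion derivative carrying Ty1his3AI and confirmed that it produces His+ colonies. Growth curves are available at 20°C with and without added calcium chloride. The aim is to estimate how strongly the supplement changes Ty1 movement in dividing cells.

Start with what the plates measure: f = H/N, where H counts His+ cells and N counts all viable cells. Without new events, one population doubling multiplies N by 2 and H by 2w, where w is retention. After g doublings, f1 = f0 × w^g.

The usual analysis assumes w = 1. Yet the His+ fraction shrinks during regrowth, possibly because Ty1 activity costs fitness. Growth phase matters too: apparent rates can be about six times lower by early stationary phase, and suppression by calcium can disappear there. Saturating both sets could therefore hide the effect being sought. A fair comparison requires exponential cells, equal doublings, and no outgrowth.

To keep the starting frequency low, prepare cells at 30°C. Seed independent cultures in each medium at about 5,000 cells/mL and grow them at 20°C. Use the curves to pick a mid-exponential endpoint common to both media, perhaps 10⁷ cells/mL.

Since N = N0 × 2^g, it follows that g = log2(N/N0), and each medium needs its own incubation of lag + g × doubling time. Harvest on measured density and plate at once with and without histidine, using rich medium for the viable count. Scale up volume if colonies are scarce. Calculate f from dilution-corrected counts, confirm similar g, and label fluctuation estimates as apparent rates, stating phase and doublings.

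Should regrowth be unavoidable, measure frequency on both sides of it and rearrange the retention equation to w = (f1/f0)^(1/g). Use colony-forming units for g, because cells that never restart leave the others more doubling to do. Plate one, three, and ten times the cell number that f0 suggests.

These effects are uncalibrated in cider yeast, so compare w between treatments and repeat the comparison at a second density.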